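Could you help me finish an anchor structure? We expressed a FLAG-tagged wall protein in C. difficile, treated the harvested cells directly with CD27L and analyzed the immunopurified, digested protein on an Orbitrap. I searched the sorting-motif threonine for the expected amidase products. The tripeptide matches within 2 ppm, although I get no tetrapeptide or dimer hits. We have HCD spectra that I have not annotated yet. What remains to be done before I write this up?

Your tripeptide may well be the missing tetrapeptide. CD27L treatment of intact cells can give stems without L-Ala, making amidase predictions 71.037 Da too heavy per stem. A tetrapeptide shortened this way matches the ordinary tripeptide exactly, but carries its alanine at the C-terminal end.

1. Repeat the search with stems starting at D-Glu, keeping your original candidates. Use +372.164 Da for positions 2–4, +301.127 for positions 2–3, +358.149 for the glycine-ended form and +673.292 for the dimer of the first two.

2. Give most of your effort to the HCD spectra. Departure of Glu (129.043 Da), leaving y ions at +243.122, puts Glu first, while departure of 89.048 Da puts Ala last. Your current assignment predicts losses of 71.037 and 200.080 Da. Require several concordant ions, excluding any explained by the protein itself.

3. Confirm attachment through meso-diaminopimelate with threonine-containing y ions at +172.085 Da.

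4. Report the order that the fragments support, leaving the responsible enzyme open. Either CD27L or a cellular hydrolase could make that cut.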